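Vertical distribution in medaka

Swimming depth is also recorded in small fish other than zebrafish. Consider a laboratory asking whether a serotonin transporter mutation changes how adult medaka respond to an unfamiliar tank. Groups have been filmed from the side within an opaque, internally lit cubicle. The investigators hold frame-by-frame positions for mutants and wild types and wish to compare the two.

These recordings describe behaviour under cover only. In zebrafish, enclosure can remove pronounced bottom-dwelling from some mutants and uncover surface-dwelling in others, while leaving wild types almost unchanged. Ordinary control behaviour therefore cannot establish that a cubicle is suitable. The evidence is limited to one gene family, and whether medaka respond similarly must be checked directly.

1. Test both genotypes in a transparent, uncovered tank with a wide view of the room.
2. Test both in that tank surrounded and roofed by black panels, under constant overhead light. Hold water depth fixed and match brightness where possible.
3. Use fresh groups of ten, filming for ten minutes after five minutes of acclimatisation.
4. Find each group's mean proportion in the upper, middle and lower thirds.
5. Treating groups as replicates, subtract the wild-type mean from the mutant mean in each setting. The exposed difference minus the enclosed difference measures dependence on context.

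A negative conclusion requires intervals that exclude a meaningful effect in both settings. A preference for the surface should not be read as low anxiety.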